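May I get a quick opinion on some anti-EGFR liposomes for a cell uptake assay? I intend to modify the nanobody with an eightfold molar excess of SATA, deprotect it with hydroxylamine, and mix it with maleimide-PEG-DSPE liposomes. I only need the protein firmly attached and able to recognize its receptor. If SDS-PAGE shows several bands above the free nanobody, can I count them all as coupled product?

Counting every shifted band as normal product is standard, but it can mislead when a nanobody with one engineered cysteine is reduced with TCEP. There, harsher reduction can bring an unexpectedly heavy conjugate, probably by opening the internal disulfide.

Your thiols come from SATA, and hydroxylamine uncovers them without reducing disulfides. Because SATA modifies a variable number of amines, a ladder of PEG-lipid attachments is expected. Run free nanobody alongside, count the ladder as coupled protein, remove what remains unbound, and proceed with your usual binding and uptake assays.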